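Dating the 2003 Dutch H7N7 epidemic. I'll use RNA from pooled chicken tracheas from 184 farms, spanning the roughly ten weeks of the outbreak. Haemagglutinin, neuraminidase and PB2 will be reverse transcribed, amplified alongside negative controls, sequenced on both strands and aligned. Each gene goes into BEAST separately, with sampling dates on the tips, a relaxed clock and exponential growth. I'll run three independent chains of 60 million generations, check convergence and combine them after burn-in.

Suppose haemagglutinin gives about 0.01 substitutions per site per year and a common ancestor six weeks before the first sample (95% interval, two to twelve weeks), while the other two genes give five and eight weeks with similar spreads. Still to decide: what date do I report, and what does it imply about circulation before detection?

The obvious reading is that the sampled viruses share an ancestor one to two months before sampling began. Could the clock and growth models be supplying that date? They could if the sequences barely changed during the outbreak. But 0.01 substitutions per site per year across about 1,700 haemagglutinin sites gives roughly three changes per lineage in ten weeks, and 184 dated sequences are ample to measure that accumulation. The extrapolation is shorter than the sampling window, and exponential growth is reasonable for the early epidemic, where the root lies. The other genes share the model, but their own mutations give dates within two weeks of this one. Any plausible shift from model choice should be small beside the ten-week interval.

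The reading holds. I'll report a common ancestor about six weeks before the first sample (95% interval, two to twelve), with five and eight weeks as supporting estimates. This implies that the outbreak lineage probably circulated unnoticed for several weeks before detection.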